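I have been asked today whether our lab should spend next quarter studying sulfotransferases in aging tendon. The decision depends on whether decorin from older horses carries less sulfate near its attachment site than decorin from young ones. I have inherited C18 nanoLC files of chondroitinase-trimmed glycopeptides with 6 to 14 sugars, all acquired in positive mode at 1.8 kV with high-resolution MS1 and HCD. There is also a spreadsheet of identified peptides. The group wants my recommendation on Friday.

I should build the age comparison on the precursor masses in these files, without waiting for negative-mode reruns. My worry would be that positive ionization had erased the difference, but gentle spraying appears to remove little sulfate. The heavy loss happens in HCD, so counting from fragments could make both groups look poorly sulfated.

I will keep the HCD peptide assignments and calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568. M is the neutral monoisotopic precursor mass corrected for adducts and other modifications, and k is the number of disaccharides beyond the unsaturated hexasaccharide. I need integer compositions within 10 ppm. I must also look for the bare peptide plus 212.0086 Da, since phosphoxylose would inflate my count.

Then I can compare sulfate distributions between ages, matching peptide and chain length.

The case for limited source loss rests on one setup, so I will check ours. Young decorin should show roughly one sulfate per GalNAc, and lighter glycoforms should not simply mirror the elution of heavier ones. If loss looks substantial, my counts are only minimums, and I will request softer source conditions before we commit the quarter.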